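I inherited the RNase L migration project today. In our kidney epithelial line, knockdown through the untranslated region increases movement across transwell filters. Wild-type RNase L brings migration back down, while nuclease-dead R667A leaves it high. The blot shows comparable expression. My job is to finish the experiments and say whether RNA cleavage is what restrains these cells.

I should add Y312A, which blocks activation by changing one contact with the activator 2-5A, outside the nuclease domain. R667A might disturb conformation or binding despite its normal band, and another active-site mutant could do likewise.

I will match expression, repeat the migration assay, and measure ribosomal RNA cleavage after 2-5A transfection. Rescue by inactive Y312A would argue that cleavage is dispensable, whereas failure of both mutants would only make a requirement more plausible. Evidence for cleavage-independent migration control is thin, so I must check for residual activity in our own cells.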